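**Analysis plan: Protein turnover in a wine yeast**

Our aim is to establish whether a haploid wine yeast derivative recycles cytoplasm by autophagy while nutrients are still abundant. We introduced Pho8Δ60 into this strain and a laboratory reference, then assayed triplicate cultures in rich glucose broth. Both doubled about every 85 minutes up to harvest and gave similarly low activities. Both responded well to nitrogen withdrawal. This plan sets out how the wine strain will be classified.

The 85-minute doubling time is the critical detail. Signal above background approximates flux × doubling time / ln 2, so these cells hold just two hours of flux. Neither matched growth nor a nondividing starvation control excludes hidden induction.

Classification will instead use cultures arrested with 200 mM hydroxyurea, sampled before treatment and four and eight hours afterward. Rising specific activity against a steady reference will count as positive. The procedure is unvalidated in wine strains, so we will confirm slowed growth and persistent TORC1-dependent Sch9 phosphorylation, and seek autophagic bodies in untreated pep4Δ cells.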